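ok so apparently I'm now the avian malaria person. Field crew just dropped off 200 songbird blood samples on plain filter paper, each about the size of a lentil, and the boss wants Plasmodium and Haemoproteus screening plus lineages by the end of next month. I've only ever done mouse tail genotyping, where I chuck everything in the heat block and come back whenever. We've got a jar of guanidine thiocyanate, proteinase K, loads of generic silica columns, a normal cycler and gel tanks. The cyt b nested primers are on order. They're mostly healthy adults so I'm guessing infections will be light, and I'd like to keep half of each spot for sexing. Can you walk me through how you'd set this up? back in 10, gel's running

I'd digest with proteinase K, purify on your columns, and run the nested PCR. Bird red cells are nucleated, so half a spot is plenty, and that extract will also do for sexing.

- Using clean blades, digest in 200 µL Tris/EDTA/1% SDS with 20 µL proteinase K (20 mg/mL) at 56 °C. Overnight is fine at this step.
- Add 200 µL buffered 5 M guanidine thiocyanate (never mix with bleach or acid) and 200 µL ethanol. Bind, wash twice with 80% ethanol, spin dry, and elute in 60 µL.
- Run 25 to 50 ng in duplicate, since light infections amplify erratically, with frequent blanks and a known positive.
- Sanger sequence the roughly 520 bp products both ways and search MalAvi. Double peaks suggest mixed infections.

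Try a dozen first, using the sexing PCR to confirm the extractions worked.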